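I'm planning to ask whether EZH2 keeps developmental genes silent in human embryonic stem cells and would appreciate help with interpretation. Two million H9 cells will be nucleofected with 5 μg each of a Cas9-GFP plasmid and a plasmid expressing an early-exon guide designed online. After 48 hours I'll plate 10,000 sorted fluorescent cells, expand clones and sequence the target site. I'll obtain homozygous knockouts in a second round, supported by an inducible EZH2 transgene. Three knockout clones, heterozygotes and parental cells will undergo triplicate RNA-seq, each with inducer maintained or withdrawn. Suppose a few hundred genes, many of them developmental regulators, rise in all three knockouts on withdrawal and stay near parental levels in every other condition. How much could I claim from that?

My first thought is that Cas9 could cut elsewhere, and because the clones share a guide and perhaps a heterozygous ancestor, they could share an unwanted mutation. But that mutation would be present with or without inducer. Here the same clones look parental while EZH2 is supplied and change when it is withdrawn. An off-target lesion would have to be silent alone yet produce a developmental programme specifically upon EZH2 loss, in all three clones. That is unlikely, and even then the response would depend on EZH2. The unchanged parental and heterozygous cells likewise exclude inducer withdrawal itself as a reasonable explanation.

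Next I wonder how many of the genes are direct targets. Derepressing a few transcription factors can activate many others, and a small differentiating subpopulation can give large bulk increases in nearly silent genes. That could account for a substantial part of the list, so it limits gene-by-gene mechanistic claims, although those changes would still be consequences of losing EZH2.

I would therefore claim, with confidence, that EZH2 is required to keep this set of developmental genes repressed in H9 cultures under these conditions, that one allele suffices, and that transgenic EZH2 prevents the derepression. To call individual genes direct targets, I would want promoter EZH2 occupancy and H3K27me3 that falls on withdrawal, ideally with expression rising early in cells that are still pluripotent. Claiming reversibility would require adding inducer back after the genes have risen.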